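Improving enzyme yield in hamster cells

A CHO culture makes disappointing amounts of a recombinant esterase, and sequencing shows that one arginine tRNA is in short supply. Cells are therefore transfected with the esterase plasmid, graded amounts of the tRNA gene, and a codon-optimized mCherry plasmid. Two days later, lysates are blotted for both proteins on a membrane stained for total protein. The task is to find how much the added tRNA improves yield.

Most people would first divide esterase by mCherry. However, supplying a scarce tRNA can boost even a reporter that almost lacks the matching codon, and division then cancels real gains. This happens to GFP with tRNA-Thr(UGU) in HEK293 cells, although other pairings, including this one, need their own test.

Instead, divide each band by its lane's total protein, then by the corresponding value without added tRNA. Average independent transfections and report both proteins as outcomes. Accept mCherry as a normalizer only if it stays level across doses, including in cells given no esterase plasmid.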